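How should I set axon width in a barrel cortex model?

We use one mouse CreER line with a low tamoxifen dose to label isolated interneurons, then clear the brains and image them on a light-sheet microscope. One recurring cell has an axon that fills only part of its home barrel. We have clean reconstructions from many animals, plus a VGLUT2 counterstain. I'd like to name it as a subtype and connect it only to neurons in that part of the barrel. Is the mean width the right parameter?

Confirm the shape without that CreER line before you name the subtype or restrict its connections. All your mice share a driver, and a driver may alter the cells it labels. Adding mice would reproduce any shortening, and excellent imaging cannot tell you whether an axon grew normally.

1. Divide each axon's width by its barrel's width, and locate its edges against the counterstain. Variable endpoints that ignore anatomical boundaries are suspicious, although consistent ones do not prove normality.
2. Measure known cell types labeled by your line, including those in brains you rejected as too crowded. Compare them with the same types in other lines. Shortening across several types in your line alone implicates the line.
3. Find your cell with an independent driver, keeping the reporter and protocol constant. This is the deciding step. Match it by soma, dendrites and axon trajectory, leaving width out of the identification. An electron microscopy reconstruction from another genotype also serves.
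4. If that source reproduces the partial coverage, use it. If it shows the same cell filling the barrel, use the full extent. If you cannot get confirmation, describe the width as specific to your line and possibly too small, and run the model with both partial and full coverage.
5. Report the number of lines beside the number of cells. Keep a form seen in one line putative, and do not define it by a short axon alone. Elaborate projections to different targets would be better evidence, while rarity may only reflect sparse labeling.

Your cell may well be naturally compact. The evidence for this kind of shortening is qualitative and comes from one fly line, with toxicity an untested explanation. Its frequency and typical size are unknown, so steps 2 and 3 are how you find out for your mice.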